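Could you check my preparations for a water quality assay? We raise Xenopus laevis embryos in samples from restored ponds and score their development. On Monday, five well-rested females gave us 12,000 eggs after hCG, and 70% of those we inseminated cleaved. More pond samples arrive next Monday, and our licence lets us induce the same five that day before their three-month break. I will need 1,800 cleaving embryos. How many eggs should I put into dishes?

A Xenopus ovary contains oocytes at every stage, and a single ovulation does not exhaust its supply. You can therefore reckon on roughly 12,000 eggs again. What may slip after a week's interval is the share that can be fertilised.

Work from 0.65 times Monday's cleavage, which is 0.65 × 0.70, or about 45%. The number to inseminate is your target divided by this figure, so dish out about 4,000 eggs. Carrying 70% forward would suggest 2,600, and those might give you only 1,200 embryos.

Draw on all five mothers, with separately labelled dishes, because clutches differ enormously. Check for furrows early and inseminate further eggs if the count looks low. Only then assign cleaving embryos to the pond samples.

The evidence for reduced fertilisation is weaker than that for undiminished laying, and your loss could be milder. To find out, divide mean second-week cleavage by mean first-week cleavage over several rounds. Fertilising eggs from rested frogs with the same sperm on the day will help you recognise a poor sperm preparation.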